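A cultured cell can hold thousands of plasmid copies without detectably expressing them, and nobody knows why. When several plasmids are mixed, one glowing marker therefore overcounts the cells expressing them all. Adding DNA doesn't fix lipid-based delivery, so each plasmid needs its own readout.

In a recently infarcted mouse heart, most fibroblasts containing the activation protein αSMA are still dark for its fluorescent reporter, probably because of a delay. Sorting by fluorescence leaves activated cells in both groups and blurs their differences.

In each case, a convenient proxy misstates which cells contain a protein.

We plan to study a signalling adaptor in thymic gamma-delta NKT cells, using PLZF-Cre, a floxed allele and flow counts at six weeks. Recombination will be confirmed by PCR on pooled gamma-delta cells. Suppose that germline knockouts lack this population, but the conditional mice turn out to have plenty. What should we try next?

A pooled signal is standing in for the state of individual cells, which lets unaffected ones hide and dilute the effect. The PCR band, like the single marker, proves only some success. Protein loss, like the heart reporter, may trail promoter activity. We could wrongly decide that the adaptor acts outside this lineage.

PLZF-Cre deletes Il2rb late and incompletely in the related iNKT lineage and leaves residual protein, probably explaining normal development there. Test for that here before breeding more mice.

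1. Measure deletion separately at each developmental stage.
2. Stain the adaptor in deleted cells, since a DNA readout misses leftover protein. Subtract background and divide by the similarly corrected, stage-matched control.
3. If protein persists through the step blocked in germline mice, try an earlier driver and validate it in the same way.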